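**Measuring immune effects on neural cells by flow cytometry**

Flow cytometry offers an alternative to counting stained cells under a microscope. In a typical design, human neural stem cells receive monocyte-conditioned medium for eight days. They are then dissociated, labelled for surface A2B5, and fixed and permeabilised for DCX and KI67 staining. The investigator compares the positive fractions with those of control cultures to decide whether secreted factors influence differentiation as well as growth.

Sensitivity is largely decided before the sample reaches the cytometer. Cultures in Neurobasal/B27 may divide less without gaining either lineage marker, and extensively passaged cultures may lose the A2B5 response altogether. Acquiring more events only measures such a false negative more precisely.

Flat profiles should therefore be retested using cells below passage 10 in KnockOut DMEM/F-12 containing 2% B27. Divide one conditioned batch between this base and the original, at 5%, 12.5% and 25%. Provide dose-matched, identically incubated cell-free controls, together with a recognised differentiation inducer in each base.

Treat each culture's gated percentage as one observation, and fit percent positive ~ conditioning × basal medium × dose + (1 | experiment). Interactions involving conditioning and base indicate differing responsiveness, even where average staining is alike.

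Absence of an effect is persuasive only when early-passage cultures remain unchanged across media in which the inducer succeeds. Because these conditions derive from exploratory evidence in a single line, each laboratory should verify them locally. A rise in either marker does not demonstrate terminal differentiation.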